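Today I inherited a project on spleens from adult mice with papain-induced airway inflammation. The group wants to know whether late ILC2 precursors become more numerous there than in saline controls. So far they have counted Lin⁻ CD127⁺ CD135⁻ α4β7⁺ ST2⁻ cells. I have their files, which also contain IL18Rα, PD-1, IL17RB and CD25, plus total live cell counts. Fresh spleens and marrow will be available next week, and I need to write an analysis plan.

I first need to ask whether the existing gate can contain the cells we want. In mouse marrow, α4β7 is already falling when IL17RB emerges and is low by the time PD-1 is gone. If splenic cells behave similarly, the current count mostly reflects earlier stages and could miss a real increase. IL18Rα is a better handle, because it stays through commitment and declines only after ST2 is acquired. Selecting against it would lose the target too.

That pattern comes from marrow, and I am changing both the tissue and the inflammatory state. My plan therefore has to include revalidation.

1. I will run control marrow beside the spleens and draw boundaries from fluorescence-minus-one tubes. Its uncommitted progenitors will show positive PD-1 and IL18Rα staining, and its ILC2s will show ST2 and IL17RB.
2. From live singlets, I will remove anything bearing CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 or Ter119.
3. I will retain CD127⁺ CD135⁻ events however dim their α4β7 is.
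4. I will narrow these to ST2⁻ IL18Rα⁺ cells. CD25 stays a readout, since a few ILC2s lack it.
5. I will count PD-1⁻ IL17RB⁺ events, divide by live singlets, and multiply by live cells per spleen. Each mouse contributes one value to the comparison.
6. I will compare their α4β7 with that of the PD-1⁺ IL17RB⁻ and double-positive fractions, then backgate to learn what the old gate missed in each group.
7. I will check a fixed aliquot for the absence of T-bet and RORγt. GATA3 cannot settle the stage, as uncommitted progenitors already have plenty.
8. I will give sorted candidates five days on OP9-DL1 with IL-7 (20 ng/ml) and SCF (50 ng/ml), and see whether CD25⁺ ICOS-high ILC2s predominate.

Even in marrow, support for this staging is thin. I will call the splenic cells presumptive precursors, and make no claim that each is committed without clonal assays.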